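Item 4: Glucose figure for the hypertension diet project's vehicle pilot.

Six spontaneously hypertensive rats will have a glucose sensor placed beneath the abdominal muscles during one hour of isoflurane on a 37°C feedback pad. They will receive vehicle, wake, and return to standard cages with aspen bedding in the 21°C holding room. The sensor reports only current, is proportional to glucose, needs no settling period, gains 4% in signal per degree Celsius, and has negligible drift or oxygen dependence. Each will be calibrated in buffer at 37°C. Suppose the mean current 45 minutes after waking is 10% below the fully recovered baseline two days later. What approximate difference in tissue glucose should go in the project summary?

A current proportional to glucose invites us to turn a 10% fall in one into a 10% fall in the other. That works only if the sensor is equally sensitive at both readings. Settling, drift and oxygen are ruled out by its stated properties, and comparing each rat with itself cancels differences between sensors. Temperature remains, because calibrating at 37°C does not correct for the tissue later being warmer or cooler.

The feedback pad protects the rat during surgery, but the reading comes 45 minutes after waking, in a 21°C room. Anaesthesia disturbs temperature control, and a rat that is still inactive and losing heat through its tail can cool after leaving the pad. Aspen bedding insulates a little but supplies no heat. Placement beneath the muscles shields the sensor from room air, though not from cooling of the whole animal. Two days later, the rat should be back near its normal 37 to 38°C.

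Now consider how much this matters. At 4% per degree, tissue one degree cooler than baseline would leave a true glucose fall of about 6%. Two degrees would leave about 2%, and roughly two and a half would explain the entire signal. Cooling of a degree or two is plausible here. We cannot simply assume a correction, however, because this strain also tends to warm under stress.

Could physiology settle it instead? Reduced feeding might lower glucose, while isoflurane and surgical stress tend to raise it, so even the direction is uncertain. Averaging six rats reduces noise but cannot remove a temperature shift they share.

Give no glucose figure yet. Write that current was 10% below baseline and that the glucose difference is undetermined. Cooling is a substantial, unproven risk that could explain much or all of the fall, and I am confident current alone cannot resolve it. Record temperature beside the sensor at both readings, and correct each current before converting it to glucose.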